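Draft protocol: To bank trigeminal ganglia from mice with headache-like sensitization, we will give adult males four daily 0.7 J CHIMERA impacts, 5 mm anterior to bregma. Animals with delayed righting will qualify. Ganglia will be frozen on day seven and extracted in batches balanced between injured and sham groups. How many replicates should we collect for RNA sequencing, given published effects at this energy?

Comments: Batch effects, the standard sequencing worry, are covered by your balanced extractions.

However, the borrowed effect size is tied to a dose without regard to its destination. A stimulus delivered elsewhere can still affect the whole animal while leaving the intended pathway largely quiet. Here, qualifying by righting could fill the freezer with unsensitized ganglia, and more replicates wouldn't rescue them.

On the limited evidence available, bregma impacts produce periorbital allodynia and raise trigeminal Egr1. Impacts at your site do neither detectably, despite a similar righting delay. Before fixing numbers:

1. Center impacts over bregma, using external landmarks and an inked piston.
2. Pilot against shams, adding the anterior site at equal energy if you still want it.
3. Check periorbital thresholds six days after the last impact and ganglion Egr1 around day seven.
4. Calculate replicates from effects and variance at the site you adopt.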